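In the April 2024 Gene Ontology (GO), deleting terms barred from green plants, along with everything beneath them, also deletes some curated plant annotations. Filtering by these taxon constraints can therefore silently drop known gene functions before a prediction or enrichment analysis.

The loss happens because links in the ontology join some plant-annotated terms to barred ones. Epidermal cell fate specification, assigned to Arabidopsis root genes, sits under epidermis development, which is marked as never occurring in green plants. Regulation of vasculature development, assigned to a rice gene, links to a term marked vertebrate-only, so it is lost if pruning follows "regulates" links. The broad terms may be too animal-centered, or curators may have chosen animal terms where plant terms belong.

How common such conflicts are isn't established, nor is whether they affect other releases or groups such as fungi. Before pruning for any clade, list the terms you would delete, with and without "regulates" links, and intersect them with the clade's manually curated annotations. If those are scarce, an empty overlap means little, so use a broader clade's annotations.

1. If nothing overlaps, prune as usual.
2. If a few terms overlap, read the sources behind their annotations. Move each annotation to a clade-appropriate term if one fits, keep the term as an exception if the biology is sound, or drop the annotation if it is unsupported. Then prune the rest.
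3. If many valid annotations overlap, build the allowed set upward. Collect curated terms from the whole clade, add terms marked as occurring only in that clade, and add all their ancestors.

Building upward is workable, but it is not known to beat pruning with exceptions. In plants, it keeps about a quarter of GO, imports animal ancestors such as circulatory system development, and misses valid but unannotated terms such as seed dehydration. Check for both errors. The first remedies to try are hiding animal ancestors from outputs and adding missing terms by hand.

To retain more detail than the plant GO slim, a short list of broad terms, replace each prediction outside your set with its most specific allowed ancestor along every upward path. For a maize histone methyltransferase gene, the upward-built plant set gives more specific terms than the slim, although some animal terms survive. Whether the replacements are correct, or better than discarding the prediction, isn't established, so treat them as hypotheses.

If you only need a broad summary, map upward to the slim, which deletes no branches. Using constraints just to flag annotations for review is also safe. If you plan to delete branches, run the overlap check first.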